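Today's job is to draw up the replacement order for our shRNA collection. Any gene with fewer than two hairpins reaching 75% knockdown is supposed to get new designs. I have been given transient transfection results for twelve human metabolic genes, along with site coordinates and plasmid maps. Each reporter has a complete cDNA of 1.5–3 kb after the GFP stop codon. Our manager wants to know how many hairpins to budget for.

The budget depends on whether those failures are real. Such long inserts can push good hairpins below our threshold, particularly when their sites lie far from GFP. Simply counting failures could have us replacing reagents that work.

I'll plot scores against junction distance, though that relationship is too loose to supply a correction. For genes that fall short, my first request will be for separate reporters holding 400–650 bp native fragments, cloned in sense just after GFP's stop codon, with overlaps sharing a site.

Each hairpin gets retested on its own fragment with an untargeted red plasmid, and each fragment gets empty-vector and non-targeting controls. From the 48-hour flow data, I'll take percent positive times geometric mean fluorescence for each colour. Knockdown is 100 × [1 − (G/G₀)/(R/R₀)], comparing green and red with that fragment's empty-vector values. Passing also needs R/R₀ near one, and conflicting fragments mean retesting closer to GFP.

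The evidence for this fragment length is slim, so I'll check rescued hairpins on native transcripts. Only then will I count replacements.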